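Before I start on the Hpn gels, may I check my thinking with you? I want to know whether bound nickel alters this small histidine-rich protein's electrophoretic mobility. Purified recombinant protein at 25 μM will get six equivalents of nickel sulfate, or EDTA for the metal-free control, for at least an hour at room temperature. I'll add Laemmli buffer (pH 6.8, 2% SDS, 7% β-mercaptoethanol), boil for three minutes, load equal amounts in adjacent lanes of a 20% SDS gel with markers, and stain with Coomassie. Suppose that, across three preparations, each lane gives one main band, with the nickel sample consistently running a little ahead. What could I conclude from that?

Let's follow the nickel. We start with 150 μM, then introduce roughly molar mercaptoethanol, which competes for it. SDS and boiling disrupt folded sites, hot Tris becomes more acidic and protonates histidines, and glycine in the running buffer is another ligand. Could we strip the protein completely? Some loss is likely, although Hpn's histidine runs and N-terminal site can bind nickel without a fold. But if we stripped it all and left no lasting change, both lanes would contain the same species and run together. Stripping alone would erase your shift, so it cannot explain it.

Could nickel leave a covalent change instead? It can promote cleavage before Ser/Thr-X-His sequences, which Hpn contains, and a shorter chain could run ahead. However, we would need nearly complete conversion to get one new main band. That chemistry favours alkaline pH and prolonged warmth, so an hour at room temperature and three minutes' boiling in mildly acidic, thiol-rich buffer are unlikely to suffice. Any disulfides should be reduced in both samples, while the sulfate and a modest amount of EDTA add little salt.

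So we can conclude that nickel treatment reproducibly increases Hpn's apparent mobility in this SDS system, most plausibly because some nickel stays bound and alters compactness or SDS binding. The gel doesn't tell us how many ions remain, or show a lower mass or a change in native shape. To tie the shift more firmly to bound metal, we can add excess EDTA after the nickel incubation and look for the slower band to return.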